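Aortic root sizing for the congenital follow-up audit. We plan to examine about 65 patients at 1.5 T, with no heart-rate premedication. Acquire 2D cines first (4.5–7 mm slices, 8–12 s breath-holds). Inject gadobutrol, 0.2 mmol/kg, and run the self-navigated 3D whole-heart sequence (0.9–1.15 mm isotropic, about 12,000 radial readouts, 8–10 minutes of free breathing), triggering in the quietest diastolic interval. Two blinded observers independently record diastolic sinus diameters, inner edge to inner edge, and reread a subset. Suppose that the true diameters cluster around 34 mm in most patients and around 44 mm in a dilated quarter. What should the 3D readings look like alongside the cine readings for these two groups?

Both methods show bright blood against a darker wall, and both will be read at the same inner edge in diastole, so they are measuring essentially the same distance. A 34 mm root spans roughly 30 to 38 voxels in the 3D volume, which can be reformatted square to the vessel. The cine slices are thicker and may fall slightly off the widest level of the sinuses, but the diameter changes slowly near its maximum, so that should cost only about a millimetre.

The feature most worth weighing is the long free-breathing acquisition without heart-rate control. Faster hearts have a shorter quiet interval, and self-navigation leaves some respiratory blur. That can obscure a 3 mm coronary artery, but in a structure as large as the root it mainly softens the edge and adds perhaps 1 to 2 mm of scatter. The root also changes little in size between mid-diastole and end-diastole. Neither effect approaches the 10 mm separating the groups.

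The 3D readings should therefore track the cine readings closely, clustering near 34 mm in about 49 patients and near 44 mm in about 16. As rough estimates, expect a mean difference between methods of about 1 mm or less, with most individual pairs and repeat readings within 2 to 3 mm. Plotted against each other, the readings will form two clearly separated clusters along the line of identity, with the same patients appearing dilated on both methods.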